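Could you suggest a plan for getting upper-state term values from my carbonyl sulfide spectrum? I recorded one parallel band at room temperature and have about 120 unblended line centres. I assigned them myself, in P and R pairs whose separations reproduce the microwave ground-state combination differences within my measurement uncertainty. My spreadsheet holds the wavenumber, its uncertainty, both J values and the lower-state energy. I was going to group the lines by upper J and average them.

Group by upper J and average, just as you intended. For each line, calculate T = E″ + ν, where E″ is the lower-state energy and ν is the wavenumber. Average the two values for each level with weights of 1/σ², where σ is the uncertainty of each value. Add the calibration uncertainty afterwards, since averaging does not reduce it. Then fit T to a low-order polynomial in J′(J′ + 1) if you also want band constants.

Grouping needs more preparation when upper J is inferred from branch letters in a compiled database. Those letters can be wrong even though positions, intensities and lower states are right, so that an average mixes different levels. In that case you would first identify each line in the database's parent list by lower state, wavenumber and intensity, and repair its label.

Your assignments, however, came from ground-state combination differences. That procedure has already shown that both lines in each pair reach the same upper energy, and no imported branch letter was involved. A separate label audit would add nothing.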